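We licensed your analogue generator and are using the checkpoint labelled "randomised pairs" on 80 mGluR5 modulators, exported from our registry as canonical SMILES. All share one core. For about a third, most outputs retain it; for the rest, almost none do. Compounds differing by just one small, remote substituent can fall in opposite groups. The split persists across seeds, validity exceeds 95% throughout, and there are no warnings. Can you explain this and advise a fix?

The likeliest cause is where the core falls in each input SMILES. If the randomised training pairs were also aligned, they often shared their opening tokens, which probably teaches a model writing left to right to copy early atoms and edit later ones. Canonicalisation ranks atoms across the whole molecule, so one remote substituent can change the starting atom and push the core later. That would explain why near neighbours split reproducibly while validity stays high.

To confirm it, take five good and five poor compounds, generate 20 randomised SMILES for each, including some that open with the core, and sample about 50 outputs per string. In RDKit, use MolToSmiles with doRandom=True. If retention swings widely between strings of the same molecule, atom order is responsible. Check that it is highest when the core comes first.

I would then fix it as follows:

- Write all 80 compounds core first, by shuffling the atom numbering, exporting with canonical=False and keeping a string that opens with the core and completes it soonest. Rooting at a core atom is not enough, as the string can leave the core early. Confirm that the InChIKeys are unchanged.
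- If you control decoding, force the opening core tokens as a prefix, checking that this leaves open the positions you want varied.
- If core-first strings do no better, spread your sampling over 10 to 20 randomised strings per compound, then sample further from the best ones.
- Check the string that actually reaches the tokeniser, since any canonicalisation during loading will undo the reordering.
- Pool the outputs, filter for the core, and only then canonicalise and remove duplicates.

Measure retention with a substructure search, because text matching misses cores written in another order. If rewriting the inputs changes nothing, draw some rejected outputs and check whether a tautomer or aromaticity difference is defeating your query. If the core really is lost, or must be present in every output, use a scaffold decoration model that holds it fixed.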